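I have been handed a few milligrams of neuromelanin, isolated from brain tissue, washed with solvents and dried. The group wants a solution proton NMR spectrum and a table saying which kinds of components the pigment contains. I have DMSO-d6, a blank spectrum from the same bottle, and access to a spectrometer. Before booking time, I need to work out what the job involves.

Solubility governs my plan. Only about a twentieth of this material dissolves, so minor compounds clinging to it can look like major constituents. My blank cannot expose them, because they arrive with the solid.

I will stir 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours, with no need for sonication, then centrifuge and save the pellet. The clear liquid will be dilute enough to require WATERGATE water suppression and around 8,000 scans at 400 MHz.

The booking must cover two or three further extractions of that same pellet, all recorded identically. I expect dolichol to persist at 1.6, 2.0 and 5.1 ppm, while the tempting aromatic peak at 7.2 ppm washes out. I also need a water-suppressed diffusion (DOSY) spectrum, in which anything moving faster than the 5.1 ppm signal is suspect.

Only then will I fill in the table, checking it with COSY and HSQC. It will mostly list lipids and cannot give melanin content, since the proton-poor melanic part is effectively invisible.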